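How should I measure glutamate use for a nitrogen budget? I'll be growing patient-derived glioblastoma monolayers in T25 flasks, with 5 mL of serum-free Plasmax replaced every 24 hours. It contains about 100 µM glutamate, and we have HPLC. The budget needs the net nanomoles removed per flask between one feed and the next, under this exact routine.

Best answer: A whole day between feeds leaves room for a fast process to end unnoticed. That causes trouble whenever the final reading is used to infer speed or duration, because active and idle hours get averaged together.

Your cultures could well have idle hours. These cells can take up nearly all the glutamate in about 3 hours and see very little for the other 21, making the daily loss a measure of supply. It doesn't happen in every lab, so check the first few hours if you ever need an uptake rate.

Your budget, though, asks for an amount. Removing 500 nmol gives the same entry whether it takes three hours or twenty-four. Assay fresh and 24-hour medium, with a cell-free flask alongside. Multiply each concentration by its volume, subtract final from initial, correct for the cell-free change, and report net nanomoles per flask per feed.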